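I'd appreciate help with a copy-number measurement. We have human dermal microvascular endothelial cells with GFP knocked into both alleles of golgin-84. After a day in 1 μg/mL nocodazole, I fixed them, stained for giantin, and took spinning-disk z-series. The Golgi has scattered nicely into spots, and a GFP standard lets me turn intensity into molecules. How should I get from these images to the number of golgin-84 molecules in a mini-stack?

First work out how many mini-stacks those spots contain. Expect something like half to be two stacks joined together, which would make a simple spot average about 1.5 times too large. A median is unreliable too, as it could land in either population or between them.

Build masks from deconvolved giantin images without splitting touching pairs. Record each mask's long axis, L, and its background-subtracted GFP intensity. Look at bent spots yourself, because partners often meet at an angle.

Next, assign n = max(1, round(L/l)) stacks to each spot. Use l = 0.6 μm until you can measure it by electron microscopy. Spots longer than about 0.9 μm will then count as two, and any scoring higher need inspection. Convert GFP to molecules and report Σ molecules / Σ n for each cell, together with your observed dimer fraction.

Not every lab finds the same pairing, so verify a subset at higher resolution. Your answer should also agree with an estimate from single stacks alone. Finally, show how it changes with l and the mask threshold.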